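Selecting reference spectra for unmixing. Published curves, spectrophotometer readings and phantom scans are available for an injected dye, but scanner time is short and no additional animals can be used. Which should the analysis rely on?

Rely on the phantom scans, provided they used the same scanner and settings, with dye in serum or blood at a realistic concentration. They capture both instrument response and protein binding. My order of preference is:

1. Use a matched phantom spectrum if you have one, checking that it agrees with the same solution's cuvette spectrum. Aqueous ICG, for example, can stick to PTFE tubing, giving a ring in cross-section and a redshift that mimics protein binding. Reject a curve showing both signs.
2. Use spectrophotometer readings in serum if the phantom fails that check or contained only water or saline. Making these takes no scanner time.
3. Use published curves for hemoglobin, but for the dye only as a last resort.

Check the choice on existing animal data. Preinjection scans should show almost no dye, and postinjection fits should leave little systematic residual. Repeat the unmixing with your second-best spectrum and report any conclusions that change, especially at depth, where tissue distorts the illumination spectrum.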